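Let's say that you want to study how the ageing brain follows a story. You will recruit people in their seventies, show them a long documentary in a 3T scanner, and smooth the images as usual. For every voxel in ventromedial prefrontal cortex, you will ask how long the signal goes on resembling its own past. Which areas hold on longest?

Each trace you record mixes neurally driven blood changes with breathing, movement and scanner noise, and this region sits beside air-filled sinuses that weaken its signal. If all that contamination were white, your timescales would simply shrink. But in young adults watching television, smoothed 3T data from this region tend to show longer autocorrelation where signal quality is worse. Is that a susceptibility artifact? Perhaps. It could also be slow cortex whose large swings make the signal look noisy.

Different labs get different answers, and your volunteers are older, so test it yourself. Take each voxel's mean before denoising and divide by its standard deviation over time. That's the temporal signal-to-noise ratio, or tSNR. Now plot decay time against it, one person at a time.

If the line is level, keep your map. If it climbs, suspect shortened estimates in the poor voxels. If it consistently descends, regress decay on tSNR and map what remains. You may have thrown away real differences, so show both maps, and stand behind what they agree on.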